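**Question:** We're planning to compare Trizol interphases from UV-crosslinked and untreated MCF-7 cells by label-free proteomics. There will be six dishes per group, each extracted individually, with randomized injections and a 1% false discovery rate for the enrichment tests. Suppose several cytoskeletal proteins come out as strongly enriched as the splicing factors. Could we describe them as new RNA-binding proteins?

**Best answer:** Most readers would first suspect chance hits among thousands of tests, but your false discovery control addresses that.

What catches my eye is that one intensity stands for one molecular state. If other states give the same signal, and the control doesn't reproduce them, the state you care about is overestimated. Microscopists meet this with a DNase I stain for unpolymerized actin: it also lights up filament ends and mitochondria, probably distorting the map.

Your intensities include both RNA-linked and free protein. The untreated dishes are supposed to account for the latter, but interphases containing crosslinked complexes retain more free protein. Background is therefore higher in precisely the samples you irradiate. A cytoskeletal protein could be strongly enriched six times out of six without binding RNA, so these would only be "UV-enriched candidates."

To go further, use SILAC labeling and mix equal amounts of irradiated (CL) and untreated (nCL) cells before adding Trizol. Free protein from both then travels together. Calculate the bound-to-free ratio as (CL − nCL)/(2 × nCL), and distrust anything scarce or scoring below 1.

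Keep some material back from the protease, and immunoblot equal aliquots with and without RNase, using nucleolin as a positive control. An unchanged band leaves the question open. Reserve "RNA-binding protein" for candidates whose normal-mass band grows when the RNA is digested.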